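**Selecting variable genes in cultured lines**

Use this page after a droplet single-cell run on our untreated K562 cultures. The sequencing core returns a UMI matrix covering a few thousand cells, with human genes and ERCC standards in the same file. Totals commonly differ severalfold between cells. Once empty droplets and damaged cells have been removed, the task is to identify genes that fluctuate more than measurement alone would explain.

A quick fit of variance = μ + φμ² would discard abundant, truly variable genes. At a mean count μ of ten, an unwarranted φ of 0.1 doubles the baseline.

1. **Drop the ERCCs.** They can be much noisier than human transcripts.
2. **Total each cell's remaining counts, N_i, and form unlogged fractions X_i = k_i/N_i from gene counts k_i.** Depth otherwise masquerades as dispersion.
3. **Compute M = Σk_i/ΣN_i and V = ΣN_i(X_i − M)²/(n − 1) across n cells.** The weights allow for shallow cells being noisier.
4. **Take V = M as technical noise, fitting nothing.** Endogenous sampling is almost Poisson, and even K562 cultures contain biology that a fit would swallow.
5. **Compare V/M with repeated Poisson(N_i × M) simulations.** These let you control the false discovery rate.
6. **Favour large ratios, above roughly 1 + 0.01μ.** Slight technical excess may remain, and lysis differences can add more.
7. **Confirm that a homogeneous RNA run follows V = M.** Experience elsewhere is mixed, so our instrument needs its own check.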